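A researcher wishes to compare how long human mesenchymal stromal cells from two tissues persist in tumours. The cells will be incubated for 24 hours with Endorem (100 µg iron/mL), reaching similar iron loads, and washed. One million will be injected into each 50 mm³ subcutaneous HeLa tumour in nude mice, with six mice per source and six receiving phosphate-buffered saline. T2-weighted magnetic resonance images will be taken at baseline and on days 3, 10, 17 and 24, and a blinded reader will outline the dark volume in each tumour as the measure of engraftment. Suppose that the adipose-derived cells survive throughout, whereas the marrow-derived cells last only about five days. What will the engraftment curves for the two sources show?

Your comparison assumes that the darkness disappears when the cells do. Matching iron loads makes the starting signals comparable, but iron oxide darkens an image whether or not its original cell is alive. At roughly 10 pg per cell, you are placing about 10 µg in each small tumour, enough for a pronounced signal void.

Free particles carried through washing should be a minor, similar contribution in both groups. Release after death is much larger and does not cancel, because it involves essentially the whole marrow-cell load. That iron will mostly remain in local debris and macrophages, which nude mice have, and clear over weeks or longer. Since the void is saturated and extends beyond the deposit, even losing half the iron might change its outline only modestly. The saline controls contain no label and cannot correct for this.

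Expect both curves to rise by day 3 and remain well above saline through day 24, largely overlapping, perhaps with gradual decline or spreading. The marrow curve will not collapse between days 3 and 10, so you would wrongly infer similar persistence. Measure survival with luciferase imaging or human-cell reporter histology specific to the injected cells, since HeLa is also human, and add killed, labelled cells as a control.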